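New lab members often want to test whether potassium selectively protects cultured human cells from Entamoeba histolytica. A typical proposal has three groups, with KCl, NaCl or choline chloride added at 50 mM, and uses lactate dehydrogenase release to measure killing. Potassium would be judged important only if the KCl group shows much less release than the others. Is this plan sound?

As written, it can miss real selectivity. The control salts themselves protect, and at 50 mM NaCl can approach KCl despite its lower potency.

1. Include amoebae with no added salt as 100% killing, because a control's own effect shows only against this reference.
2. Test every salt at 12.5 and 50 mM, because differences shrink near saturation. Add salts just before the amoebae and read at 60 minutes.
3. Prepare salt-matched amoeba-free and detergent wells to expose toxicity and assay interference.
4. Keep a single dose if KCl alone protects. If nothing protects, try higher potassium by isotonic substitution, since the dose may be too low.
5. If a control protects, titrate all salts from a few millimolar to 50 mM to measure potency. Include potassium sulfate at half the KCl molarity, plotted as potassium, to test potassium without chloride.
6. Check the fits and compare half-inhibitory concentrations with confidence intervals. Record the protection as selective only if the potassium salts agree and the controls require clearly higher doses.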